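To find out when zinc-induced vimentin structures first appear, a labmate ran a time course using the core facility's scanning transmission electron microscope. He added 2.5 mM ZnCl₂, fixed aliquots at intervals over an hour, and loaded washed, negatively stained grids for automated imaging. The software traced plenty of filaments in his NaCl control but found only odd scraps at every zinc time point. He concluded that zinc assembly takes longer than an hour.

That conclusion is premature, because every time point passed through a grid preparation that can miss zinc-induced bundles, whichever microscope reads it. They may adhere badly or rinse off, though the cause is unconfirmed. He should instead mix equal 5 µL drops of 10 µM vimentin and 5 mM ZnCl₂ on glass, lower a coverslip, and follow that unwashed reaction by differential interference contrast, preventing evaporation. Thick fibres may well be evident across wide fields by about 15 minutes. The electron microscope remains the right instrument for his NaCl control.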